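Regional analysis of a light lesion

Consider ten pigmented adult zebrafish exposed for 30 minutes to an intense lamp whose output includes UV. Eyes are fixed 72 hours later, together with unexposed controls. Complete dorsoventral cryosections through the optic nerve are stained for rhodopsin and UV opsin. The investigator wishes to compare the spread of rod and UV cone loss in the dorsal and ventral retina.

A quick division at the optic nerve may report mainly dorsal rod damage when most of it is ventral. The nerve head lies ventral of the retina's center, and the narrow rod lesion can fall largely between the two. Correcting for the unequal side lengths cannot repair this assignment.

Instead, trace the entire retinal arc from its ventral margin and bisect its length. Locate lesion borders separately for each stain, using the sharp edges of UV cone loss and a fixed criterion for rods, such as rhodopsin at or below half the signal at matching control positions. Express the damaged length on each side of the midpoint as a percentage of half the arc, and compare sides within each fish.

For illustration, imagine a 3,000 µm arc with the nerve at 1,100 µm and a lesion from 1,200 to 1,600 µm. All the damage is dorsal to the nerve. Divided at 1,500 µm, however, it occupies 300 µm ventrally (20%) and 100 µm dorsally (about 7%).

UV cone lesions may lean dorsally instead. Patterns can also vary with pigmentation and exposure, so plot the borders and both landmarks for each new preparation.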